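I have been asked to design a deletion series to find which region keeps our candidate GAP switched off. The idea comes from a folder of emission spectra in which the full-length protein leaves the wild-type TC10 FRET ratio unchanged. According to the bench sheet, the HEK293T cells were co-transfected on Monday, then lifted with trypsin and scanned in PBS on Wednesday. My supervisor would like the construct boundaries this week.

Before I map any inhibition, I need evidence that it exists. Lifting cells with trypsin can itself drop this sensor from nearly maximal to baseline, so a fully working GAP could have given these same spectra. I will repeat the measurement on undisturbed monolayers, alongside p50RhoGAP and active and inactive sensor mutants. With R as the acceptor/donor ratio, sensor alone should score near one on (R − R_inactive)/(R_active − R_inactive), and p50RhoGAP should pull it down. Only then would an unchanged ratio justify deletions. I will save suspensions for testing GEFs, where starting low helps.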